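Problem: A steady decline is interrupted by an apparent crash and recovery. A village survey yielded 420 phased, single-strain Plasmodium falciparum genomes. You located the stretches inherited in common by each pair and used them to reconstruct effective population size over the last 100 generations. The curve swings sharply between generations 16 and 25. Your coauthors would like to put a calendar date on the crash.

Most people first raise the minimum segment length to 4 cM, reasoning that segments from 20 generations ago average 50/20 = 2.5 cM and might be miscalled. That can smooth some curves, but it widens intervals or drags older estimates down. It also preserves a likely contributor: long segments from ancestors less than 1.5 generations back. These come from immediate relatives and can bend an IBDNe curve near generation 20 even with perfect calls.

1. Call segments with hmmIBD and a minimum near 2 cM. If you must use another caller, grid-search its marker-density thresholds in simulations for low, balanced false positive and false negative rates.

2. Simulate a history without a crash, using 420 genomes and your recombination rate and marker density. Save the genealogies.

3. Find the true segments younger than 1.5 generations. Remove them from the true set, and remove called segments that overlap them in the same genome pair.

4. Run IBDNe on both sets, before and after removal. Expect the dip to shrink greatly if relatives drive it. Differences between true and called sets reveal calling error.

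5. In the village data, where ages are unknown, divide each pair's total shared length by the genetic map length. Siblings often score a quarter to a half.

6. Drop genomes until no pair exceeds a chosen threshold, then refit. Try several, such as 0.8, 0.5, 0.35 and 0.25. This approximation is unvalidated, so apply it to the simulations too and watch for inflated recent sizes.

7. Report the decline, noting that relatives may explain part of the swing. A real bottleneck remains possible, but claim no date or recovery without outside evidence, even if the swing survives clone removal and longer cutoffs.

Support rests on limited simulations lacking genotyping error and explicit life-cycle inbreeding, and other labs report mixed results. Use step 4 to judge whether it applies to you.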